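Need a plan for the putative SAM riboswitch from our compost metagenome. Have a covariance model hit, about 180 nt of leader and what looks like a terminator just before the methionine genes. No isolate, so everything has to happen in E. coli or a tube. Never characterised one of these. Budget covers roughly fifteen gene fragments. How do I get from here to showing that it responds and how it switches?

I would use single-round in vitro transcription, because it tests both response and mechanism, and E. coli takes up SAM poorly.

First, fold the leader and identify P1, the terminator and a competing antiterminator. Design each fragment with a strong sigma 70 promoter, the whole leader and about 60 nt beyond the terminator. Order eleven: wild type, a known positive such as B. subtilis yitJ, two binding pocket mutants, a P1 disruption, its compensatory rescue, a broken terminator and four antiterminator mutants. For those four, flip one or two terminator base pairs, working separately from each end of the shared segment. Larger changes can impair termination despite intact pairing. Shared primer sites simplify amplification, and you keep four for redesigns or a third flip.

Transcribe with E. coli holoenzyme for 15 minutes at 37 °C, using about 50 µM NTPs, heparin to block reinitiation and zero or 0.1 to 500 µM fresh SAM. Resolve labelled products on a 6% urea gel. SAM should increase termination, while S-adenosylhomocysteine should be much weaker.

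Pocket and P1 mutants should lose the response, and the rescue should restore it. A broken terminator should always read through, and a broken antiterminator should terminate regardless. Also test the flipped and wild-type terminators alone, using a promoter-bearing PCR primer to omit the aptamer and upstream antiterminator strand, and trust only mutants whose terminators match wild type. Together, those results establish the mechanism.

If only yitJ responds, try lower NTPs or adding NusA, then test binding directly by in-line probing. For evidence in cells, compare wild type and pocket mutant lacZ fusions in a methionine auxotroph with limiting and ample methionine.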